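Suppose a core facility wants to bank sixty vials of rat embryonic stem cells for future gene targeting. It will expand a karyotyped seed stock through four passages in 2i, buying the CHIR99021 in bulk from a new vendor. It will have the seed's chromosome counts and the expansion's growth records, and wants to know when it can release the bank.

The vendor changes after the seed's chromosomes are counted. The bank's karyotype reflects both seed and subsequent culture, and different CHIR99021 can leave half or more of these cells aneuploid within four passages, despite matching labels and normal growth. Neither record therefore certifies the bank.

Isolating the product's effect requires identical starting cells, so split one unexposed seed vial between old and new inhibitor. After at least three 48-hour passages, karyotype about 55 metaphases each. Bank in the proven product unless the new meets your euploidy specification and the difference's 95% confidence interval excludes unacceptable loss.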